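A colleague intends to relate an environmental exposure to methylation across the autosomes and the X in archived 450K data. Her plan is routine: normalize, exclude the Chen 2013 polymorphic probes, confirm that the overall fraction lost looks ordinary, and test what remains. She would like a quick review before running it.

Array signals depend on the DNA sequence under each probe, so variants can imitate methylation changes. Her list removes none of the affected X probes, however ordinary the overall loss looks. X coverage differs greatly between lists, with the vintage of the SNP data the leading suspect.

She should note her list's reference and count its entries per chromosome against the manifest, treating an old reference or a few dozen X entries or fewer as inadequate. Here she should switch to Zhou 2017 and verify about 150–180 X entries, at minor allele frequencies exceeding 1%, before testing.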